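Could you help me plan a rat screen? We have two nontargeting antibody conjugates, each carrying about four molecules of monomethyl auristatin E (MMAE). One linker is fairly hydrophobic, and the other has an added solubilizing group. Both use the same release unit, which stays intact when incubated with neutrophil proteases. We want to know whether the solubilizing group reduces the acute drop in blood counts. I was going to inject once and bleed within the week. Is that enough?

Yes, that design suits your question. A single injection can mislead when linkers of similar hydrophobicity differ in their susceptibility to neutrophil proteases. That injury appears to accumulate, and testing for it calls for four weekly doses with readings on days 22 to 29. Both of your linkers resist those enzymes. They differ in hydrophobicity, which appears to drive the early injury that a short screen detects, so go ahead as follows.

1. Confirm that the two batches have similar drug loading and little aggregate.
2. Compare nonspecific binding. Incubate fluorescently labeled conjugates in plasma for 96 hours at 37 °C, then measure high-molecular-weight species by size-exclusion chromatography.
3. Randomize rats to vehicle or either conjugate, with five or six per group.
4. Give one intravenous dose, the same for both conjugates. A reasonable choice is 10 mg/kg, but hydrophobic conjugates can severely deplete marrow at that level, so start lower if yours binds heavily. Check weight and condition daily.
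5. Count reticulocytes and neutrophils four and seven days after dosing. Save plasma to measure antibody exposure, since the hydrophobic conjugate may clear faster.
6. Necropsy after the last bleed, and have myeloid and erythroid cellularity graded blind in sternum and femur.
7. Compare the conjugates with each other, using vehicle to judge how much each suppresses the marrow.

If the solubilized conjugate binds less in plasma and spares reticulocytes at similar or greater exposure, you can take that as reduced acute toxicity. If both severely deplete the marrow, repeat at a lower dose so that a difference has room to show. There is no need to add weeks of dosing to answer this question.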